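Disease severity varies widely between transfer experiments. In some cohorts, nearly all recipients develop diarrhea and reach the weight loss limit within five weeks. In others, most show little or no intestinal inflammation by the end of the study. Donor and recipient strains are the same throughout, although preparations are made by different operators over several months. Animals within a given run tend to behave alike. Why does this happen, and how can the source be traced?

The likeliest cause is variation in the cell preparation, especially regulatory T cell (Treg) carryover. Mice in a run share one inoculum, but they also share an environment, so consider these in order:

1. Treg contamination varies with gating or column technique, and a few percent can blunt disease. Standardize gates, bead ratios and column loading, and check Foxp3 in every preparation, since CD25 staining misses some Tregs.
2. The effective dose varies with counting and handling. Dose by live CD4 T cells, require about 90% viability, keep cells cold and inject promptly. If you use CD25-depleted whole splenocytes, check whether the healthy cohorts received more cells, since a large CD4 pool given with B cells can rebuild enough Tregs to prevent colitis.
3. Recipient microbiota drifts between rooms, shipments and months. Use one source and diet, mix bedding beforehand, and test feces for Helicobacter, which promotes disease.

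Start by listing each run's outcome against operator, reagent lots, purity, dose, room, and recipient age and sex. Then stain blood or mesenteric nodes from healthy recipients. Plentiful CD4 cells with many Tregs suggest carryover or too many splenocytes, scarce CD4 cells suggest poor cells or injection, and good engraftment with few Tregs points to microbiota.

If that is inconclusive, have two operators process one donor pool and inject five or six littermates each, mixed within cages. If both groups stay well, test one preparation in recipients from two sources. Freeze feces at every transfer so future failures can be traced.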